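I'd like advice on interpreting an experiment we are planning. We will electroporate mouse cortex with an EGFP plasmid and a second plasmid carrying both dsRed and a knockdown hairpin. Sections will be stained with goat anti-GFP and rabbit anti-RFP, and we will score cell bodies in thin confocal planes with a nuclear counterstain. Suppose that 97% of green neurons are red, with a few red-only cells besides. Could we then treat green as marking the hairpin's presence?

Stacked neurons can mimic double labelling, but thin planes and visible nuclei take care of that. The difficulty is that you would be accepting agreement between two detectors as evidence of two things. If one detector responds to both, they agree regardless, and the error is easily accepted when agreement is what you expected.

An anti-RFP that also detected EGFP would give your 97% even if many green neurons lacked the second plasmid. You would then count untreated neurons as knocked down and underestimate the hairpin's effect. The red-only cells would show just that dsRed produces no green signal.

So you could not conclude that yet. Some rabbit anti-RFP antibodies recognize EGFP and give precisely this pattern of double-positive and red-only cells, though I know of evidence only from culture. Electroporate some embryos with EGFP alone, stain their sections with every antibody, and examine red signal from the dimmest green cells to the brightest. If it appears and depends on the anti-RFP, switch antibodies. Use green as your proxy only if the overlap stays high with a stain that leaves those controls negative and still detects dsRed-only cells.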